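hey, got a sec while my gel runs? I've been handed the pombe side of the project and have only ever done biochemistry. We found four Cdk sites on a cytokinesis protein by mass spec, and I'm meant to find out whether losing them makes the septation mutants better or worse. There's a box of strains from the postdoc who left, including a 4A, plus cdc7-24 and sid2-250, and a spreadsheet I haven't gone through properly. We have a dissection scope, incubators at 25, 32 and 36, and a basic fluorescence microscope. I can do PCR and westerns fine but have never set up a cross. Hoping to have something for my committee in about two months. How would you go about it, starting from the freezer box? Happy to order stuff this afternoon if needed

Cross the 4A to each mutant and compare growth across temperatures. Two months is enough. Start with the spreadsheet, checking mating types, markers, whether the 4A is at its own locus, and whether the doubles already exist. Today, order YES, ME or SPA mating plates, phloxine B, glusulase, calcofluor, DAPI and any selection drug you need.

In week one, streak everything, plus wild type, on YES at 25°C. Sequence the 4A and check that both mutants die at 36°C. Use an untagged 4A if the box has one. If it is tagged, you also need the tagged wild-type protein as a control, though that would miss a tag effect that occurs only on the mutant protein. That may not apply to yours, so go ahead with the crosses, but confirm any interaction with an untagged 4A before attributing it to the sites.

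In week two, mix fresh h+ and h- cells in a drop of water on mating plates and leave them for two to three days at 25°C, until you see four-spored asci. If your parents share a mating type, cross one to wild type first. Tetrads are best if your scope has a micromanipulator and someone can show you. Otherwise, digest overnight in about 0.5% glusulase to kill unmated cells, wash, and plate a few hundred spores per plate at 25°C.

In weeks three and four, replica plate to 36°C and follow the 4A by marker or PCR. A quarter should be doubles if the genes are unlinked. Sequence the ts allele too, because a suppressed double can pass for a 4A single. Keep and freeze three independent doubles. If none turn up, use tetrads to test for synthetic lethality.

Then spot fivefold dilutions from OD 0.5 of wild type, singles and doubles at 25, 32 and 36°C for three to five days. Borrow an incubator at 29 or 30°C if you can, as sid2-250 may already be dead at 32°C. Finally, shift liquid cultures for about four hours, stain with DAPI and calcofluor, and score 200 cells each. More long, multinucleate cells without septa means the 4A makes things worse. Repeat both assays, and you have your committee figure.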